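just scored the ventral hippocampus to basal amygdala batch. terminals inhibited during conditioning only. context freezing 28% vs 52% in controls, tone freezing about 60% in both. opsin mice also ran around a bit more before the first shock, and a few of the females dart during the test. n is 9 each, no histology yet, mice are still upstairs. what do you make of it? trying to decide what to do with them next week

My best bet is a real, partial deficit in context memory, which fits this pathway. Equal tone freezing suggests the opsin mice felt the shock, learned and can freeze normally. The extra running and darting need checking, but your existing videos should settle most of that.

- Check whether pre-shock activity predicts low context freezing within each group. If the running began only with the light, it suggests an acute effect on anxiety or exploration, which could alter encoding but is unlikely to directly reduce freezing in a light-free test. If it preceded any light, suspect a baseline group difference.
- Score darting blind, by group and sex, in both tests. If it clusters in opsin females during the context test, freezing may underestimate their fear. If it is evenly spread or mostly during tones, it won't explain the gap. Keep the darters in, and see whether the males trend the same way.
- Compare shock responses and pre-tone freezing, since a high baseline could make that 60% misleading. Test the group by test interaction before calling the effect context specific.

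Next week I'd run one open field session with light off, on and off again, adding an elevated plus maze if the running looks light dependent. With a slowly recovering opsin such as eOPN3, use separate days for light and no light. Normal light-off movement would argue against general hyperactivity, and you can only get that measurement while you have the mice.

A memory formed under inhibition can also need that state for retrieval. This varies between circuits and may not apply here, so check before the open field. Run light off, on and off (two, three and two minutes) at training settings, without shocks, in the training context and a novel one, counterbalanced. A reversible rise in freezing beyond controls in either context would suggest poor retrieval of a stored memory, provided light caused no freezing before the shocks.

Then perfuse them by the end of the week. Histology is the biggest gap, and with nine per group a couple of misses could change the result. Write down your exclusion criteria first, and judge expression and fiber placement blind to freezing.

I wouldn't recondition these mice, because prior learning and extinction would muddy the result. If activity or darting still explains the gap, use a fresh cohort balanced by sex, with darting scored from the outset.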